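Thymine and uracil differ by one methyl group, so swapping them tests whether a DNA-binding protein uses that group. Binding can stay almost unchanged even when the methyl matters, probably because the complex shifts and gains energy elsewhere. More generally, a system with a part removed may reach the old result in a new way.

**Exercise**

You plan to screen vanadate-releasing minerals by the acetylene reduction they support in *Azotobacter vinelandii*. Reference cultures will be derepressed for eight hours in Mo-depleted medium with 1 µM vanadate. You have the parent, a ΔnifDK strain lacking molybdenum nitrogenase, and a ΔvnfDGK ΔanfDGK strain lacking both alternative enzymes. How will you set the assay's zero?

**Solution**

Taking zero from a deletion strain presumes that everything left behind behaves as before. If something compensates, the supposed zero contains real activity. The missing enzymes correspond to the methyl, and increased NifDK to the rearranged complex. Subtracting that activity could make a useful mineral look inert.

Set zero with cell-free vials containing the same medium, mineral and acetylene. Under the reference conditions, ΔvnfDGK ΔanfDGK can make as much ethylene as its parent, with the same 0.6% ethane, plausibly because its abundant NifDK accepts the vanadium cofactor. Ethane is thus no proof of alternative nitrogenase proteins. To assign the activity, include ΔnifDK and Mo-replete cultures, and blot for NifDK, VnfK and VnfG.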